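When is it safe to classify a cell by the signal it lacks?

Anatomists inject tracer to mark cortical neurons that send axons to lower brain regions, and may call the remainder forebrain-projecting. But a small injection scarcely touches the oldest neurons. A whole cohort gets assigned by default, which can invert the inferred order of birth.

Cell biologists mix several plasmids and expect them to be expressed together. Many cells show only some, for unknown reasons, and even a dark cell can contain abundant DNA. These cases share a logic: a cell can qualify for a label and never display it.

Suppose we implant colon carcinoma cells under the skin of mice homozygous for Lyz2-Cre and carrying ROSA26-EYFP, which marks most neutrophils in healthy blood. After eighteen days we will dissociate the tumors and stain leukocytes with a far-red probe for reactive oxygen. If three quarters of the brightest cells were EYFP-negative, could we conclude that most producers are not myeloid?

That inference assigns identity by exclusion, which requires nearly complete labeling in the tissue examined. Otherwise, missed cells have their activity credited to somebody else. EYFP is our tracer, and unmarked neutrophils would carry the construct invisibly, like those transfected cells. We might dismiss the very population responsible.

So we couldn't. In mammary tumors, Lyz2-Cre can leave about four fifths of neutrophils and half of monocytes and macrophages unmarked, even in homozygous animals. There is no established explanation, and laboratories disagree, so in colon tumors this is a possibility to test. Identify the producers with surface antibodies. Then measure EYFP within each myeloid population at day eighteen, against a Cre-negative tumor-bearing control, and compare blood and lung, where almost every alveolar macrophage should be positive.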